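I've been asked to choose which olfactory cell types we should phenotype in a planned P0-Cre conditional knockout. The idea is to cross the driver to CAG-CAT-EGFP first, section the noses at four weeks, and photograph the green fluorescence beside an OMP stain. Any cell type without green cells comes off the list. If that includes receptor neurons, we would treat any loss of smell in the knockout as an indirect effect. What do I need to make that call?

A cell turns green only if Cre acts, the reporter recombines and stays expressed, and enough fluorescence survives processing. With this driver, tissue and age, native CAG-CAT-EGFP misses receptor neurons that amplified staining of ROSA26-lacZ reveals. I could end up calling a direct effect indirect.

So I need a ROSA26-lacZ cross too. I'll stain four-week sections for β-galactosidase with tyramide amplification, co-stain OMP, set thresholds on identically processed Cre-negative tissue, and search many labelled patches. Labs get differing results, so I'll compare the reporters in our own mice.

Is that sure to work? No. It recovers missed neurons, but not necessarily all of them, and a recombined reporter doesn't prove that our gene is deleted. Before believing a blank, I'd want early ubiquitous Cre to label nearly all these neurons. That only validates expression, so any late-acting driver would need recombination tested at its own stage, with ROSA26 alongside.

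I'll order the second line and keep neurons on the phenotyping list.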